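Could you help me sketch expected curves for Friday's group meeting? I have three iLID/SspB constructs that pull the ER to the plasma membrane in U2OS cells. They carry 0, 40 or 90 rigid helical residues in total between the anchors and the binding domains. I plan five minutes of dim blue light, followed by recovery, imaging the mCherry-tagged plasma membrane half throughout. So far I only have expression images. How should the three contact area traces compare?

Most people would let the shortest tether hold longest, reasoning that it concentrates the partners, or draw one decay for the shared photoswitch. Both sketches are wrong. Draw the 90-residue curve rising first, falling last and settling highest, even after peak normalization. Put the 40-residue curve in the middle. Expect larger contacts with little change in number. Extra reach may engage more tethers, although that explanation is unproven.

You must measure how far apart the curves lie. Match light and expression, since abundant tether also enlarges contacts. Segment mCherry by top-hat filtering and Otsu thresholding, omitting pre-existing intracellular puncta. Fit area fraction during illumination with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), and afterward with A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Report both half-times as ln2/k and the residual as (P − A₀)/(A_peak − A₀).

Even the shortest construct needs several minutes to recover halfway. Keep recording without blue light until each plateau is stable, and describe any residual as lasting for that window only.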